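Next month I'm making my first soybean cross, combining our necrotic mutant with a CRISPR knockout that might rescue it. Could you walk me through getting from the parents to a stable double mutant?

Cross the parents, self the F1, genotype the F2 and confirm in the F3. Allow roughly 12 to 18 months. I'm assuming the necrosis is recessive and the genes are unlinked.

- Genotype both parents and sow three or four batches a week apart so flowering overlaps. If necrotic plants are weak, use them as pollen donors, or use heterozygotes and genotype the F1 for that allele.
- Choose female buds due to open the next day, with petals just showing. Remove the sepals, petals and anthers, then dab the stigma with pollen from a flower that opened that morning. Tag it and remove neighbouring buds.
- Make 30 to 50 crosses, since beginners lose most. Practise on spare plants first. Crossed pods usually lack their sepals, which helps you spot them.
- Confirm each F1 carries the father's allele, then let it self. Short days of about 12 hours speed flowering.
- Genotype about 100 to 150 F2s. One in sixteen should be double homozygous. Don't select by appearance, because a rescued double could look wild type. Check both loci even in rescued plants, since one copy of a normally recessive knockout can sometimes prevent lesions, and those heterozygotes won't breed true.
- Prefer doubles lacking Cas9, which can keep editing, and sequence the edit. A Cas9-free parent saves this trouble.

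Harvest several doubles separately and check about 20 F3s from each. Keep single-mutant and wild-type siblings as controls, especially if the parents are different cultivars.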